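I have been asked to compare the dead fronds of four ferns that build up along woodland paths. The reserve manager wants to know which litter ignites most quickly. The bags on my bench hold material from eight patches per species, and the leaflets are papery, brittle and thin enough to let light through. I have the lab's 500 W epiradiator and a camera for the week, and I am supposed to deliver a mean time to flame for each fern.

The usual procedure would be to scatter leaflets on the hot disc, but tissue this thin could flame before my forceps are clear. I would then be measuring my own hand movements, and all four ferns would look alike. Filming faster would not separate loading from ignition. I need less heat reaching the sample.

I will borrow the arrangement used for grass, with a platform of 2-mm mesh about 1 cm over the disc. My thermocouple should read 370–400 °C on the unloaded platform, with air rising steadily at 0.1 m/s. Each load will be 0.2 g in 2-cm pieces.

Grasses take a few seconds under those conditions, but I cannot assume that ferns will. I will first try the flimsiest, driest litter and the stoutest, dampest litter. Immediate flame means raising the platform, while smouldering alone means lowering it. When both ignite well after placement, I will clamp everything and count video frames to first flame for each patch.

Before calculating means, I will check that the times are not crowded against the shortest interval I can resolve.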